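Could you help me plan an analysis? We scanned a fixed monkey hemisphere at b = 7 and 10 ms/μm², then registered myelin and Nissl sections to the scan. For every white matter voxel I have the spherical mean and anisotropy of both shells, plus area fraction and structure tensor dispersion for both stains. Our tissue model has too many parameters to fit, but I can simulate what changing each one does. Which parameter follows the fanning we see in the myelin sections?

Most people would first regress the signal on myelin dispersion alone. But fanning regions usually hold less myelin, so expect that slope to point confidently to extra-axonal space replacing axons. Fanning and axon loss both lower anisotropy. They differ mainly in the spherical mean, which fanning leaves untouched, so even a small shift borrowed from density can decide the winner.

Instead, fit Y = Xβ with an intercept and all four centred stain metrics together. Compare the adjusted dispersion coefficients with your simulated patterns. A true dispersion effect should leave both shells' means essentially flat.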